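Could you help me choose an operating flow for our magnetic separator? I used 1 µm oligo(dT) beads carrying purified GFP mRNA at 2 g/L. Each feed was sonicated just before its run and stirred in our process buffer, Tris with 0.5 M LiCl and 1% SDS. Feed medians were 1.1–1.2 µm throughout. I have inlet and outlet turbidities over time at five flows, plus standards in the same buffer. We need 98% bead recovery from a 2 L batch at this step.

You can use the standard breakthrough analysis. Such measurements can mislead when loaded beads are tested in deionized water, where they can quickly form easily captured agglomerates. Your runs used the actual SDS-containing process buffer and the beads stayed single, so your curves already describe the particles you need to collect.

1. Subtract the buffer blank and fit turbidity against bead concentration for your standards. Use that calibration, within its range, to convert the inlet and outlet readings.
2. For each flow, plot outlet concentration against processed volume, allowing for the liquid held in the separator and tubing.
3. Integrate each curve up to 2 L to find the escaped bead mass.
4. Calculate recovery as one minus escaped mass divided by fed mass. Your batch contains 4 g of beads, so you can lose at most 80 mg.
5. Choose the fastest flow that meets this limit with a margin for measurement scatter.

If the outlet concentration climbs sharply before 2 L, the separator is filling up, so split the batch and empty the separator between portions.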